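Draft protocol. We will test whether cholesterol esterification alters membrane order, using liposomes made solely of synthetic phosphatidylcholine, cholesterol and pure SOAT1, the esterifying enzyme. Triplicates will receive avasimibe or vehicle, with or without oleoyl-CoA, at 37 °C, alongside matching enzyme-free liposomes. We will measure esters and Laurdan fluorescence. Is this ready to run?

Comments. A single inhibitor is being used to tie an enzyme to a membrane property, which can mislead if it also reaches another enzyme that shapes the membrane. In activated human CD4+ T cells, avasimibe also suppresses glucosylceramide synthase, raising ceramide and lowering hexosylceramide. There you would measure both lipids, and compare pactimibe, which spares the synthase, with eliglustat, which selectively inhibits it.

These liposomes contain neither the synthase nor any sphingolipid, so that route is missing. Proceed as drafted.

1. Equalise solvent across tubes.
2. Start the reactions with oleoyl-CoA.
3. Confirm that avasimibe reduces ester formation.
4. Compare membrane order against the planned controls.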